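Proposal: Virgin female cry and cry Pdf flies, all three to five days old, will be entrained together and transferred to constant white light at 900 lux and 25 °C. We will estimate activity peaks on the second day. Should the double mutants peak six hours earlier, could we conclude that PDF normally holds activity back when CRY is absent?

Review: Age and mating status both affect activity, but you have matched them. The difficulty lies in drawing a general rule from one point on a range of conditions. Two groups' response curves may cross, in which case their order depends on which side of the crossing you sample.

For phase against light intensity, the cry curve is almost flat, and the cry Pdf curve passes from later than controls in dim light to earlier in bright light. Its basis is unresolved. Your 900 lux lies on the early side, and near 30 lux the same stocks might persuade you that PDF brings activity forward.

You could conclude only that activity peaked earlier at 900 lux. Before attributing a direction to PDF loss, compare about 30 flies per genotype at roughly 30, 300 and 1,000 lux, and repeat the series. Keep the day-two estimate, which precedes the fading of mutant rhythms, but report periods, since their faster cycle already contributes drift. If only one intensity is affordable, name it in the conclusion and state that dimmer light may remove or reverse the difference.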